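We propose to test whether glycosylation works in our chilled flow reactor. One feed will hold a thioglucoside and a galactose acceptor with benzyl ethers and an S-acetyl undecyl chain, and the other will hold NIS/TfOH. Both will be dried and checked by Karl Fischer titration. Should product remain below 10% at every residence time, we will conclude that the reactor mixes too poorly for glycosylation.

Water would be the usual objection, but the titrations cover that.

My concern is that the test substrates offer the activating reagent two chemically related targets. A reagent that fails to distinguish them can ruin a reaction however well the apparatus performs, and the apparatus then takes the blame.

The first feed delivers the donor's sulfur and the acceptor's thioester to the promoter together. In flasks, that arrangement can give almost no product, probably because the thioester is attacked too. The evidence is limited and flow may differ, but I suspect that you could reject a sound reactor.

Please do not treat the S-acetyl group as inert merely because it is remote. Run an otherwise identical acceptor with a plain alkyl chain through the reactor, since a good yield would clear the mixer. For the thioester itself, compare premixing with donor preactivation in a flask. Treat the donor at −78 °C with 3 equivalents of AgOTf and 1.0 of p-TolSCl, confirm its consumption, and only then add 0.9 equivalent of acceptor and warm to −20 °C. This can restore yields to roughly 70%. If it rescues your pair, as judged by product mass and intact thioester, redesign the flow route so that the acceptor enters downstream, after the promoter is spent.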